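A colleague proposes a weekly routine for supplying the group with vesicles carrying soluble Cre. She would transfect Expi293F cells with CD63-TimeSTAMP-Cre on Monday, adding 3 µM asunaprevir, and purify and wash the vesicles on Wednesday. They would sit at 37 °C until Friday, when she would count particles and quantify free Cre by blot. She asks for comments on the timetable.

Monday's drug addition is the step to change. It would leave Friday's blot showing full-length fusion and barely any free Cre, despite the wash and incubation. Vesicles produced without asunaprevir do carry free Cre, and their cleaved share stays where it was at isolation, so waiting adds nothing.

When she can reclone, she should adopt the Synechocystis DnaB mini-intein with C1A and S155D for a higher free Cre load. Meanwhile, she should omit asunaprevir throughout and move the counting and blotting to Wednesday, straight after purification.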